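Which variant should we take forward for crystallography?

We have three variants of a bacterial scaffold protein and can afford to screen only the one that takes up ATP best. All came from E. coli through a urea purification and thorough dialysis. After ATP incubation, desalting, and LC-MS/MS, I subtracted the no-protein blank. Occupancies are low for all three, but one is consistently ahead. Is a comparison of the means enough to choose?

Best answer: First run each variant through your assay with the ATP left out. Even urea-purified, well-dialyzed protein can bring ATP and ADP along from the bacteria, which your blank cannot detect. Your leader might simply have started with more. Subtract a buffer-only reading from each new measurement, divide by recovered monomer, and deduct that baseline from the corresponding occupancy. Rank these net gains with their uncertainties. The effect is poorly surveyed and probably small, but so are your signals. If baselines are substantial, use isotope-labeled ATP, because subtraction misses exchange with nucleotide already bound.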